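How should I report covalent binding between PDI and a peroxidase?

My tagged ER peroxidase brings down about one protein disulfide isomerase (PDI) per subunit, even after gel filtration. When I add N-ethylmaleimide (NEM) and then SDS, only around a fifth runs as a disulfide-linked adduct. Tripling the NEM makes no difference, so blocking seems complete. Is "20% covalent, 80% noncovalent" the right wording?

Write "at least 20% covalent." PDI's resolving cysteine can apparently stay buried at any NEM dose, then cleave the linkage during unfolding, so even a plateau can miss most of the adduct.

Change that cysteine to alanine in each active site separately, and process those complexes beside the wild type, requiring matching adduct mobility. At equal loading, compute 1 − (nonreduced monomer ÷ reduced monomer). A big jump implicates the resolving cysteine. Give your minimum, the 1:1 ratio and the mutant value together, remembering that the mutation can also stabilize a transient bond.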